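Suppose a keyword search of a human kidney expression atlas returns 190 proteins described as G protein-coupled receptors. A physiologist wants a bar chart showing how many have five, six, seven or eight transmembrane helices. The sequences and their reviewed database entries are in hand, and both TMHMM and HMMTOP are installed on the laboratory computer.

For a descriptive chart, start with the curated helix annotations, noting in the caption that many are themselves predictions. Examine entries without seven helices, because keywords also retrieve proteins outside the family.

Simply running the program with the better published score is less safe. That score describes a nonredundant mixture of proteins. Among similar receptors, a single weakness can recur often enough to create a tall, spurious bar, however familiar the fold.

If fresh predictions are needed, strip signal and transit peptides, constraining the start to be non-cytosolic after a signal peptide is removed. Run both installed programs and others with different algorithms, and calculate the fraction of well-characterized receptors each gets right in every large subfamily. Use those fractions to weight residue-by-residue votes, give experimental topology a weight near 20, and let the normalized votes constrain a topology hidden Markov model.

Laboratories disagree about these tools. Either HMMTOP or TMHMM can come out ahead on GPCRs, for unknown reasons, so check both on the receptors and computer actually being used.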